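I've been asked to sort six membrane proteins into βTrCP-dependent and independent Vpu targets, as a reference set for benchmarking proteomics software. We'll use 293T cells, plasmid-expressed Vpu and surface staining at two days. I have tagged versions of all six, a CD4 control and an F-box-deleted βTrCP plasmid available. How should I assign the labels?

One of my two labels would rest on nothing happening. If I use an interfering protein, I'm assuming it interferes equally with every substrate, and a single control can't tell me that. Any substrate it misses will look independent.

So if the deletion plasmid rescued CD4 and only two of my six, I might mislabel four, and we'd penalise software for getting them right. This construct really can rescue one target while missing another that needs βTrCP, at any dose tested. Since the mechanism and frequency are unknown, I can't guess which proteins are at risk.

I'll build the set on a knockout of both paralogs, with every allele sequenced. Then I'll restore βTrCP1 and βTrCP2 individually, because Vpu favours βTrCP2 for CD4 and tetherin. For each protein and line, I'll divide the signal without Vpu by the signal with it. "Dependent" will mean that this ratio sinks toward one and recovers on add-back.

I'll also run Vpu's ligase-binding serine mutant everywhere. It should converge with wild type in the knockout, but it can lose other partners as well, so I won't change a label on a leftover gap alone.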